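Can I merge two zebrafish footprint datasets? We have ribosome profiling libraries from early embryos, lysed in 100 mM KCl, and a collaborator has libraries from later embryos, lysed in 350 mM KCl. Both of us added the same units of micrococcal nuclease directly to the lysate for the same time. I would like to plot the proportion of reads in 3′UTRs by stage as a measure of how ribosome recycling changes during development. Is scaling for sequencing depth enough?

No, because stage is confounded with digestion conditions, and depth scaling cannot repair that. You might assume that the saltier buffer merely removes loose background, making any increase in older embryos conservative. The bias probably runs the other way. Footprints from 3′UTRs persist in high salt, while further digestion depletes them faster than coding footprints. Your collaborator's buffer could therefore create an apparent developmental rise, perhaps by restraining the enzyme.

The evidence comes from human and fly cells and is inconsistent across labs, so test it in your fish. Take lysate from a single stage, bring aliquots to each KCl concentration, and run a nuclease dilution series in both. Compute the fraction of mRNA reads falling in 3′UTRs. Use gradient profiles, read lengths and the proportion of 18S rRNA reads to identify equally digested aliquots. A gap that closes between those aliquots points to enzyme activity.

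Then remake both stages in one buffer at matched digestion. Account for stage-specific 3′UTR lengths too, since longer UTRs collect more reads without any change in recycling.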